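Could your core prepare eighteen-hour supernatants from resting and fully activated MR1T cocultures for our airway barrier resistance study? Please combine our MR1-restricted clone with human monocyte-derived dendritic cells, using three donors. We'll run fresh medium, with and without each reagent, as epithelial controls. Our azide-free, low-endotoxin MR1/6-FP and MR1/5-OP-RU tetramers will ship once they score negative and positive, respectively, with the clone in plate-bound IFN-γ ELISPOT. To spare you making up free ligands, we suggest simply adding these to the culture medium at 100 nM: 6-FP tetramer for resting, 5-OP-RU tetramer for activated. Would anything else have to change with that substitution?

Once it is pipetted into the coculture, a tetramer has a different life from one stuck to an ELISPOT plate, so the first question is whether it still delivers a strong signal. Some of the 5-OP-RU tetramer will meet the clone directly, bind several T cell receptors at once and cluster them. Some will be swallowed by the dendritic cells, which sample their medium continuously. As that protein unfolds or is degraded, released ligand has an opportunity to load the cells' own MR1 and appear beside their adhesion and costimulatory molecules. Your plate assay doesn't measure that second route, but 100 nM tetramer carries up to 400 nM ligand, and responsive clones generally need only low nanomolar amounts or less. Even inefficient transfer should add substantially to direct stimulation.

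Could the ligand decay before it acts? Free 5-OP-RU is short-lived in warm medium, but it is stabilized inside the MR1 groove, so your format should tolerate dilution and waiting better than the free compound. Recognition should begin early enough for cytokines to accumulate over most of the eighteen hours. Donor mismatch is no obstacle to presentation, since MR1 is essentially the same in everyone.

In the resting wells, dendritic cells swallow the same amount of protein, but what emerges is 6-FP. At least, that is the intended cargo. Will those wells really rest? Your plate assay leaves out the dendritic cell route for this reagent too, and your fresh medium controls have no T cells to reveal a response. I can't reason from there to whether the clone will stay quiet, only to the fact that nothing you've planned would tell us.

The rest is an empirical matter. At high doses with dendritic cells, 6-FP tetramer can activate a clone that ignores it on a plate. Support for this is narrow and the reason hasn't been established, so it needs checking with your cells. Otherwise your resting medium might carry the very cytokines whose effects you want to measure.

We should hold off fixing the dose at 100 nM. We'll first run tenfold dilutions of both tetramers, from 100 nM down to 0.01 pM, in cocultures from your three donors, and compare eighteen-hour IFN-γ with cocultures receiving no reagent. We'll then prepare your supernatants at the lowest dose that gives full 5-OP-RU activation while leaving 6-FP at that background.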